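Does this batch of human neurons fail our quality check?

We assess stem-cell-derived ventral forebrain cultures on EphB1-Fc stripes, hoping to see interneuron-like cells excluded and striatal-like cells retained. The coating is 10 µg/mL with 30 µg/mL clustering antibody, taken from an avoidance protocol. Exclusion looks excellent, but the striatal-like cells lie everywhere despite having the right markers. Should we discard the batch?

Your coating comes from an avoidance protocol, yet you are also asking it to retain cells, which can take more ligand. Healthy neurons could fail that test. Keep the batch and compare your usual stripes with ones made from 50 µg/mL EphB1-Fc and 80 µg/mL antibody, pairing each with equivalent Fc-only stripes. Tally the two cell types independently. Retention that appears only on the stronger EphB1 coating points to an underdosed assay. This fivefold jump comes from limited mouse evidence, so verify it in human cells before making it a release criterion.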